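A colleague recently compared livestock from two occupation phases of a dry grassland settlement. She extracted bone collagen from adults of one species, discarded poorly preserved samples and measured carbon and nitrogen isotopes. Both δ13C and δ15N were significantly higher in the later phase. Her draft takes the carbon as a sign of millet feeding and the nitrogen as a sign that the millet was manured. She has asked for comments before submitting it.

The draft assumes that a move towards wild C4 forage would not raise δ15N. Yet wild C4 herbs can be naturally enriched over the C3 herbs beside them, by roughly 1–5‰ depending on species. Grazing could therefore lift both values, and its contribution should be removed before manure is discussed.

First, estimate the offset D, which is wild C4 δ15N minus wild C3 δ15N. Compare plants within the same unmanured sites, since climate moves the baseline. Weight species by their likely place in the diet, as nitrogen-rich forbs can be far more enriched than grasses. Without local plants, use 2.3‰, a working value for semi-arid northern China and comparable grassland. Repeat with 1–5‰, zero and a negative value.

Second, estimate each phase's C4 fraction, f, from δ13C. If the C4 and C3 forages have different nitrogen concentrations, N4 and N3, replace f with f × N4 / (f × N4 + (1 − f) × N3).

Third, calculate the natural rise as D × (later f − earlier f). An increase of 0.5 in f predicts about 1.2‰ at the working value. Trophic enrichment cancels because the animals are comparable.

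Fourth, subtract this from the observed rise, propagating uncertainty in D, the diets and the phase means. A single plant species can have a regional standard deviation near 3‰, so a few specimens will constrain D poorly.

Fifth, base the conclusion on the remainder. If it cannot be distinguished from zero, wild forage is sufficient, although crop fodder is not excluded. If it is clearly positive, manuring is a candidate, as are drier pasture, dung-enriched pasture and physiology.

Support for the offset is limited and mixed, and it may shrink or reverse in other vegetation. Perennial C4 grassland needs its own baseline. She should check D against the slope of δ15N on C4 fraction in contemporary wild herbivores, and analyse any charred millet.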